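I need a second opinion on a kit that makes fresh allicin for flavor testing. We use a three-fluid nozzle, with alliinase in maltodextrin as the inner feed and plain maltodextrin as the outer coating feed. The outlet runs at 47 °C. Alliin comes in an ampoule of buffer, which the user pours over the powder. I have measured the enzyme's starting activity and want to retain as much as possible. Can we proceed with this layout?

Yes, keep your layout. Enzyme in the core becomes a liability when its substrate shares the droplet, probably because the small molecule diffuses into the wet interior and reacts before drying ends. Your alliin is in the ampoule and never enters the dryer, so there is nothing to convert early.

Treat this as ordinary enzyme encapsulation. Hold the outlet at or below 50 °C, dissolve a weighed sample and compare its activity with the starting value for the same amount of enzyme. Then package the powder dry and check allicin release from a complete kit.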